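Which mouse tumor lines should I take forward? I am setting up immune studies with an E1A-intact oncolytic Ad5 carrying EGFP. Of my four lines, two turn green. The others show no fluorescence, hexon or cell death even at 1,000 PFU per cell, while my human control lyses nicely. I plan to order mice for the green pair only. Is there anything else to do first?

Check E1A before dropping anything. Infection in mouse cells can stall after early expression, so dark, healthy cells may still make E1A, raise surface MHC I and CD80, and form tumors that respond to treatment. Infect at 0, 10, 100 and 1,000 PFU per cell and blot for E1A at 24 and 48 hours, including an immediately washed sample for inoculum carryover. Keep every line making new E1A. Drop only those negative at the top dose while your human control works. The evidence covers one line and backbone, so confirm efficacy in immunocompetent mice.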